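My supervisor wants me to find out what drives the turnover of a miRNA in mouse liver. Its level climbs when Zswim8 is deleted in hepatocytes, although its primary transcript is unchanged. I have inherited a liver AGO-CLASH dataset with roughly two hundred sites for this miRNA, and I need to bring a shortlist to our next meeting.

Ordinarily I would sort by chimera count, but in mammals that mostly promotes ordinary targets. I will let chimeras show binding, then rank by predicted energy for the miRNA's 3′ region alone, most negative first, because degradation usually needs that pairing.

Only UTR or noncoding sites with perfect seed matches will enter. Each needs no mismatch run above seven after the seed, six consecutive pairs within the miRNA's last 13 nucleotides, and positive vertebrate phyloP in both paired segments. Reports elsewhere are mixed, so I will check that known triggers come out high.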